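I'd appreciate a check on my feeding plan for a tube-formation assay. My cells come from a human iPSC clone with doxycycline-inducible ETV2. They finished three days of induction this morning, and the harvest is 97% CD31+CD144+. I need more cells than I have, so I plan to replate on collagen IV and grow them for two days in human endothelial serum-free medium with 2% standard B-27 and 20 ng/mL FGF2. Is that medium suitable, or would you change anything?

Your medium is suitable, so go ahead. Standard B-27 contains insulin, which is a concern while ETV2 alone is converting pluripotent cells. During those first 72 hours, insulin lowers purity, and cells should be kept densely seeded in plain DMEM/F12 with doxycycline. Your cells have finished that stage and are already 97% double-positive. They now need to grow, and keeping them in plain medium would work against that.

Count the viable cells and replate them today on collagen IV in the medium you describe, keeping both the B-27 and the FGF2. There is no reason to buy an insulin-free supplement or to sort first. Check attachment tomorrow and look for an even cobblestone layer as the wells fill.

After two days, harvest, count and repeat the CD31 and CD144 stain. Purity should stay high while numbers rise, though growth varies by clone, so use your own count to lay out the assay. Then run tube formation with your usual controls, since the markers alone do not show how well the cells function.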